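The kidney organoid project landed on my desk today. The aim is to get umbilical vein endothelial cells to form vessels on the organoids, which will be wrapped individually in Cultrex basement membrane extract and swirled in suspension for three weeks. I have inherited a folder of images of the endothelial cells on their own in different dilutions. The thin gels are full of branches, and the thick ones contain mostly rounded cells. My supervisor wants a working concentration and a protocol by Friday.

The thin gels are tempting, but I need vessels on the organoid, and those images contain no organoid. With cerebral organoids, the droplet acts as a temporary carrier. It degrades while the tissue expands, and the endothelial cells form networks once they reach the surface. Rounded cells in thick gel therefore give me no reason to reject it, although delivery may be slower.

Nothing in that folder was rinsed off Parafilm or swirled, either. Geltrex droplets break easily at 60%, so I will start at 80%. That figure has a narrow basis in brain organoids, and I must check it for kidney tissue and Cultrex.

1. I will prepare cold cells at 10 million per mL and mix 5 µL with 20 µL of gel on ice for each organoid.
2. For a 70% group, I will use 17.5 µL of gel and 7.5 µL of suspension. For 90%, I will use 22.5 µL and 2.5 µL. Adjusting each suspension to supply 50,000 cells keeps every mixture at 2,000 per µL.
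3. I will embed on dimpled Parafilm, allow 30 minutes at 37°C, and rinse the droplets gently into anti-adherence-treated plates.
4. I will try one part endothelial medium to seven parts kidney organoid medium with 50 ng/mL VEGF, checking that the tissue tolerates it.
5. After three still days, I will start shaking near 85 rpm, adjust for our platform, and feed every three to four days.
6. I will count intact droplets after transfer and at each feed, and photograph them to follow their area.
7. I will measure CD31 coverage, junction density and free ends, and section for ingrowth. Kidney organoids can make their own endothelium, so I will label the added cells beforehand.

On Friday I will propose 80%, to be lowered only if organoid networks are inadequate and softer droplets survive. Any claim about perfusion would need separate tests.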